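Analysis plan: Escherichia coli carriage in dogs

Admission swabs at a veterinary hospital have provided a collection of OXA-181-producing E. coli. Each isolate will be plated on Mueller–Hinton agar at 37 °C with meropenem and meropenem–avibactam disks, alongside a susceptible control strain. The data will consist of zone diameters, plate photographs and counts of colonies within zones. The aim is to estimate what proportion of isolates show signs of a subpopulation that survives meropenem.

Surviving subpopulations can remain invisible overnight, so stopping then risks underestimating this proportion. Zones clear at 18–20 hours, when diameters are taken, will be coded undetermined, and all plates will be reincubated to 40 hours.

Same-species colonies within the meropenem zone on either occasion will count as positive. Screen-negative status will require a clear zone at 40 hours. Control and combination zones will be followed equally long to assess drug decay, and growth within the control zone will trigger a repeat. Because evidence for this duration is thin, both readings will be reported.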